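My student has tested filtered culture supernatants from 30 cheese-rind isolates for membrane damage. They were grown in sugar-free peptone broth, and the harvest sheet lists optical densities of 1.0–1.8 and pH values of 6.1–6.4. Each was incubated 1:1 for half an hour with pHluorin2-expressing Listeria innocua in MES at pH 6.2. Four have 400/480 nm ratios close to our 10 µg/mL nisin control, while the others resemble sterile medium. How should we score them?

The standard approach is to score the ratio against your controls, and its weakness is that it assumes the reporter still has two excitation peaks. Supernatants near pH 4 with abundant lactate can abolish those peaks despite strong buffering, making both low and normal ratios untrustworthy. Your harvest sheet puts every sample at pH 6.1–6.4, so that cause is absent and you can score the plate as it stands.

For each well, divide the signal excited at 400 nm by the signal excited at 480 nm to get R. Convert this to percent intact with 100×(R − Rnisin)/(Rmedium − Rnisin), and call anything at or below 50% a hit. The four isolates that resemble nisin should qualify comfortably. Confirm them from fresh cultures, as you would for any screen.

Record the remainder as showing no membrane damage against this sensor at this dose after growth in peptone broth. They might behave differently in another medium, or inhibit growth by a route that leaves membranes intact.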